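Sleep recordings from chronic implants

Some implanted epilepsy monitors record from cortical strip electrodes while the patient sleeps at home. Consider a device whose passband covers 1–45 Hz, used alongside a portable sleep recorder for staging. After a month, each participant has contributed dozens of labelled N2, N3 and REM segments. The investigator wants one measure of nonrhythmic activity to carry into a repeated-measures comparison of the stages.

Most analysts begin by fitting a log-log line. Across the whole band it is steepest in N3, whereas over 30–45 Hz it is often steepest in REM. Intracranial spectra are curved, however, so such slopes depend partly on where the curve turns downward. When that turn, the knee, has its own parameter, the exponent follows neither order and differs very little among N2, N3 and REM.

The primary measure should therefore be knee frequency, which is expected to be markedly lowest in N3. To obtain it, model each spectrum as peaks on the background

log10 P(f) = b − log10(k + f^χ),

where b is the offset and χ the exponent. Compute k^(1/χ), flag out-of-band values, and summarize by participant and stage.

Also fit the version with k = 0, and prefer the lower BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, and p is three per peak plus three with a knee or two without.

The stability of χ rests on limited evidence from brief recordings, so verify it across nights. It should not be assumed for the portable recorder's scalp channels.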